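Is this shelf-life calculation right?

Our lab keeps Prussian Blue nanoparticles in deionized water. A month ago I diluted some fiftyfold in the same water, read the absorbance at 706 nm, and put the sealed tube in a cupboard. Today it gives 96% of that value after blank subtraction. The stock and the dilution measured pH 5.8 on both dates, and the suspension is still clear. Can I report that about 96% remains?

Best answer: Hastily adding back 20% for the Prussian Blue pH effect would give you more material than you started with. That effect arises when particles pass from water into neutral or basic buffer. Their band promptly blue-shifts and drops, reversibly and without decomposition, so the reference must then be a fresh reading in that buffer.

Your particles stayed in water at pH 5.8, so your original reading is a valid reference. Use 100 × today's absorbance / initial absorbance, as you did, and report about 96% remaining as judged by absorbance.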